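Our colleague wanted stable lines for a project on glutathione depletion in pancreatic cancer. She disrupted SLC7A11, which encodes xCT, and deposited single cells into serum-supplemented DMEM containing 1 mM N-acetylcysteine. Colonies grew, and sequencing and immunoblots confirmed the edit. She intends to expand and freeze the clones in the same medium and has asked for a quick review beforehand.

Adding N-acetylcysteine is the standard move, and it fails when cells cannot build glutathione from cysteine. That happens in GCLC-null pancreatic cancer cells, which die mostly by apoptosis and are cloned in fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol.

Her edit removes xCT and leaves synthesis intact. N-acetylcysteine supplies the missing cysteine and prevents the ferroptosis expected in these knockouts, so she should proceed with 1 mM. Because findings vary among labs, she can confirm this by withdrawing it from a spare well and measuring viability and lipid oxidation.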